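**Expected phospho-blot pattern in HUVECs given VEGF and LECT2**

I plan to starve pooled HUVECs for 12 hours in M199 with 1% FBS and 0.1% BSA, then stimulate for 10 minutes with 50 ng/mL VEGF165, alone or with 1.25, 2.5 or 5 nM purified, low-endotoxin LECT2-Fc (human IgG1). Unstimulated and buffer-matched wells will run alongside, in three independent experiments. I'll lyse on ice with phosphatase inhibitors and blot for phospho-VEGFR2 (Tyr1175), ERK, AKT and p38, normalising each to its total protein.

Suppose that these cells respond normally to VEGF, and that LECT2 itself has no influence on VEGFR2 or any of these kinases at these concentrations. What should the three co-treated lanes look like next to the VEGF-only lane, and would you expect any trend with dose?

Let's start with the VEGF-only lane. At 50 ng/mL we have roughly 1.3 nM VEGF165 dimer, a strong stimulus, and ten minutes is a reasonable time to catch all four readouts. We should see phospho-VEGFR2 and phospho-ERK rise clearly, with AKT and p38 probably rising more modestly.

Now we add the fusion protein. Since we've assumed LECT2 does nothing, could the Fc do something instead? It would have to engage a signalling receptor strongly enough to shift these bands within ten minutes. But 5 nM is only about 0.4 µg/mL, and resting HUVECs carry little or no activating Fcγ receptor. The low-affinity receptors need roughly micromolar monomeric IgG or clustered Fc, so we're a hundredfold or more short. HUVECs do have FcRn, but it binds in acidic endosomes and recycles IgG, and Fc itself doesn't capture VEGF. We can reasonably set the tag aside.

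What about something that comes along with the protein? Endotoxin could activate p38, but we'd need an appreciable dose, and we're adding very little of a low-endotoxin preparation for a very short time. Our buffer-matched wells cover the vehicle.

So we expect all three co-treated lanes to look like VEGF alone, with the same elevation over unstimulated cells for VEGFR2 Tyr1175, ERK, AKT and p38, and comparable total protein bands. If we set each VEGF-only phospho-to-total ratio to 1, the co-treated values should scatter around 1, with no reproducible trend from 1.25 to 5 nM.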